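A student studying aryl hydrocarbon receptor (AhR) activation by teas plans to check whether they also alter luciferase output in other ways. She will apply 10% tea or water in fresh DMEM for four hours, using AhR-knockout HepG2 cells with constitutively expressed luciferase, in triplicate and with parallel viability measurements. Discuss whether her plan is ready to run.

Model answer: Samples are being added to a medium that might imitate them, and a control that is already stimulated conceals an effect. Purified mitofusin-2 protein, for example, seems to respond little to nucleotide when it still carries some from the bacteria that produced it. With an AhR reporter, fresh DMEM can raise the baseline by a couple of hundredfold, making saline or adult human serum preferable for short exposures.

That interference has to pass through the receptor to a promoter that responds to it. These cells have no AhR, and their luciferase is expressed independently of it, so the medium's AhR agonists have no such route to the readout. The plan is ready. She should dose in DMEM as written, divide each tea's signal by the water signal, and interpret any change alongside viability.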